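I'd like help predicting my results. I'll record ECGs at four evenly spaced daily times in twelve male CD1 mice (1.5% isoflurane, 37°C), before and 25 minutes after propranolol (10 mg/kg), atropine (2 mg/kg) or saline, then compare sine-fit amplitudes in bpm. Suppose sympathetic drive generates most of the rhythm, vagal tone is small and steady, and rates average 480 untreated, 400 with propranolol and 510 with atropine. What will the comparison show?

Your ECG reports how fast the sinus node fires, which reflects its intrinsic rate plus sympathetic acceleration and vagal slowing. The sine fit separates the daily mean from the swing around it, so removing a steady influence mainly moves the mean, while removing a rhythmic one shrinks the amplitude.

One concern is that the drugs move the mean in opposite directions, and amplitude in bpm may scale with it. Consider what you would see if neither drug touched the source of the rhythm. Proportional scaling would leave 400/480, or 83%, of the amplitude after propranolol and 510/480, or 106%, after atropine. An illustrative 30 bpm amplitude would become 25 and 32 bpm. Even a fixed swing in beat interval would give about 21 and 34 bpm. Removing most of the rhythmic drive should leave well under 15 bpm, so scaling could modestly exaggerate propranolol's effect but would neither account for it nor reverse the ranking.

Isoflurane could also hide the signal by damping autonomic activity. However, the 80 bpm fall with propranolol indicates that substantial sympathetic drive survives your anesthesia, enough to support a rhythm of a few tens of bpm. Holding the mice at 37°C also removes temperature as a competing source.

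You should therefore see a markedly smaller amplitude after propranolol, probably less than half the predrug value, with the largest rate drop at the time of the untreated peak. Atropine should lift the whole curve by about 30 bpm while leaving its amplitude similar or slightly larger, and saline should change little. Comparing amplitudes in bpm will correctly identify propranolol as the stronger suppressor, and expressing them as a percentage of each mean will give the same ranking.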